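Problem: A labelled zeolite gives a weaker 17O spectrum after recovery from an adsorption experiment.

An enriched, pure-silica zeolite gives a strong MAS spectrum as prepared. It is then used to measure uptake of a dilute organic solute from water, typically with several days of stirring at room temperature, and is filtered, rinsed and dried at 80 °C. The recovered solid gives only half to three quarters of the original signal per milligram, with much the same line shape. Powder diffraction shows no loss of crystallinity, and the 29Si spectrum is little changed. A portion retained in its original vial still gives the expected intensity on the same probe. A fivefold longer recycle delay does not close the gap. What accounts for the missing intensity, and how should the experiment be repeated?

The label has most likely exchanged into the water. Even a hydrophobic, low-defect zeolite admits a little water, and its Si-O-Si bonds can open and reform at room temperature, replacing 17O with 16O while leaving diffraction and the 29Si spectrum essentially unchanged. Losing a quarter to a half is plausible after days of stirring. Drying the wet solid at 80 °C may add to the loss. The retained portion and longer delay argue against probe trouble and saturation.

Retained water or solute could also inflate the mass, though hardly enough to halve the signal. Check by TGA and compare intensities per milligram of silica.

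To confirm exchange, stir small portions in solute-free water for an hour and for several days, then dry them identically. Progressive loss supports it. Framework signal appearing in unlabelled zeolite treated with 17O water and then dried would settle the matter.

For the repeat, choose according to what you need.

- For uptake alone, use unlabelled zeolite.
- For 17O spectra of the loaded solid, use a small volume of solution made with water matched to the framework's enrichment, which prevents net loss.
- If that is too costly, load the solute from vapour or a dry aprotic solvent, accepting that binding may differ.
- If ordinary water is essential, use the shortest contact that gives equilibrium uptake, skip the rinse, dry under vacuum at room temperature and run a matched blank. Try a small portion first, since exchange can begin within hours.

The depleted material will need re-enrichment, since further drying cannot restore its label. To use it as it is, remember that half the signal needs four times the scans.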